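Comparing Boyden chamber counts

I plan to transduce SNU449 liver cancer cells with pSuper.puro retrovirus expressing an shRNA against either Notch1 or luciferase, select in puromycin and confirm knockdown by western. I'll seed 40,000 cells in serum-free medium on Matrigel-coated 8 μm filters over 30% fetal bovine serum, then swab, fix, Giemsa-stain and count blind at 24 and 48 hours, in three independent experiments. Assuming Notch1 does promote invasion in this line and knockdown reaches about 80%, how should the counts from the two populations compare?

The count on the underside of each filter depends on how many viable cells are present and how readily they cross the Matrigel and pores. Both populations undergo transduction, hairpin expression and puromycin selection, so those steps should affect them similarly.

The Notch1 hairpin could nevertheless silence partly matching transcripts, which neither the luciferase control nor the western would reveal. To overturn the expected result, this would have to increase invasion enough to cancel the effect of losing 80% of a protein assumed to promote it. That is possible for an individual sequence, but nothing here makes it likely. Off-target effects matter more when attributing a decrease to Notch1, and a second independent hairpin or an shRNA-resistant rescue would secure that attribution.

Knockdown might also slow growth or reduce survival, lowering counts independently of invasion. Producing a twofold difference by 24 hours through growth alone would require the controls to gain a whole extra doubling, which is unlikely in cells seeded without serum. The contribution could be larger by 48 hours, as serum diffuses upward and cells that have crossed divide. This would probably enlarge the difference somewhat rather than reverse it, and parallel viable counts under matching conditions would show its size.

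The Notch1 knockdown population should therefore give fewer invaded cells than the luciferase control at both 24 and 48 hours. Counts should rise with time in both, and the absolute gap will probably widen, with 24 hours providing the cleaner measure of invasion. The reduction need not match the 80% knockdown, because residual Notch1 and other pathways still support invasion. About half the control count would be plausible, although that is only a rough estimate.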